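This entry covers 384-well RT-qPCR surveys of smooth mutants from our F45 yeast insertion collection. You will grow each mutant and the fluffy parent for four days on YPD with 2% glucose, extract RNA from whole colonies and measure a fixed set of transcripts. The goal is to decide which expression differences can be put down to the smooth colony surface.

Each reading combines any effect of smoothness with the mutation's other effects.

1. Include two independent isolates each of cis3Δ and flo11Δ. Both are smooth, but flo11Δ disturbs expression much more and alone would exaggerate the role of smoothness.
2. Confirm smoothness and measure replicates against the same-batch parent, to limit batch effects.
3. Compare magnitudes and directions, since only changes alike in all smooth strains are candidate smoothness effects.
4. Limit claims to visible smoothness, as cis3Δ might underrepresent internal architecture.
5. Take your estimate from cis3Δ, which achieves smoothness with less disturbance.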